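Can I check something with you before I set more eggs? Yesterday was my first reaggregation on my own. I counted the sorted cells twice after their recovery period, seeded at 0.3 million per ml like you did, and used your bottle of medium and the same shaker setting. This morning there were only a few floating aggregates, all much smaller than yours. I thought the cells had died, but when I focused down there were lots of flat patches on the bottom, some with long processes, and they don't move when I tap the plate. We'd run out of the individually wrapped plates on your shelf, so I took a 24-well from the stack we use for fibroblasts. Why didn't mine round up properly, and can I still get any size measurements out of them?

The plate is almost certainly the problem. The fibroblast stack will be tissue culture treated, whereas the wrapped ones were most likely ultra-low attachment. Your cells stuck to the plastic before they could find each other. Flat patches with long processes mean they're alive, and the packaging on the two plates should confirm the difference.

I wouldn't use the sizes. The floaters formed from whatever fraction didn't stick, and the width of a flat patch isn't comparable to an aggregate's diameter. Take a few pictures for your notes, and keep the patches for staining practice if you like.

Before setting more eggs, get ultra-low attachment plates in the same well size as before, since well shape and volume affect the swirling. If delivery is slow, coat wells with poly-HEMA at about 12 to 20 mg/ml in 95% ethanol, dry them completely in the hood and rinse with PBS. Untreated suspension plates blocked with 1% BSA for an hour are a less reliable stopgap.

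Keep your density, medium and shaker setting the same, and look after two or three hours. You should see small, loose clumps that move when you tap the plate. If the cells are floating but still single, check that the shaker is swirling the medium enough to gather them towards the centre.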